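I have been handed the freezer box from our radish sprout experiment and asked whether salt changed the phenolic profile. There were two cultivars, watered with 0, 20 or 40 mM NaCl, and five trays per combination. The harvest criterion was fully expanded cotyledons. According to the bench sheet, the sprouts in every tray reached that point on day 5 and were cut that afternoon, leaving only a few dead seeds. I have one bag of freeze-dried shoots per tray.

Sprouts that arrive at the same visible stage a week apart can carry quite different phenolics, sometimes differing more than salt treatments do. They can also respond differently to salt. When a lot comes up unevenly, one bag per tray can therefore blur a real response, or suggest a false one if salt pushes more of the tissue into the slow group. With such a lot I would want early and late picks bagged separately and cohort included in the model.

Does that apply to this box? The bench sheet says everything was ready on day 5, including the salted trays, and nothing living remained to come up later. These shoots share their age and length of exposure as well as their stage. There is no late group, so each bag represents its tray fairly.

I will grind each bag, extract about 0.1 g and measure the individual compounds. For each compound and class, I will fit salt, cultivar and their interaction with trays as replicates, then report differences from the control with confidence intervals. The ordinary analysis is the right one.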